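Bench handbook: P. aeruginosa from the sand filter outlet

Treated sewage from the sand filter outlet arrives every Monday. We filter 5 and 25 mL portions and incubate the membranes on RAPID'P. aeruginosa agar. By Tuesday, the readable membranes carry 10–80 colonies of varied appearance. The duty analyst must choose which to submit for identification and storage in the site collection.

1. Pick brown and mixed shades alongside blue and green. Most true colonies are brown-tinged, and choosing only blue-green mainly collects other species.
2. Restreak directly on the same agar, up to eight per plate, because membranes support some organisms that the bare agar does not.
3. Incubate for 21 ± 3 hours at 41.5 °C and keep target-coloured regrowth, which retains nearly all P. aeruginosa.
4. Expect about a quarter to fail, but log your losses because this estimate has limited support.
5. Submit survivors for MALDI-TOF, since a few false positives persist.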